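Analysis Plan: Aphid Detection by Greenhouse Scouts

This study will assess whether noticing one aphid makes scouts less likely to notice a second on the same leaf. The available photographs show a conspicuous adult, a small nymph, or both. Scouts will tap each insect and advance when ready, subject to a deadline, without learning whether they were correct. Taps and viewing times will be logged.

Each scout's subsequent search miss effect will equal the lone-adult hit rate multiplied by the lone-nymph hit rate, minus the rate of finding both together.

To protect that baseline, scouts will be told that leaves may carry zero, one or two aphids. Clean leaves will be added, and advancing without tapping will be permitted. Describing every leaf as infested would prolong inspection only until the first discovery, enlarging the estimate through better single-aphid scores alone. Because this influence is unverified in scouts, a pilot will check that they sometimes leave photographs unmarked before the deadline.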